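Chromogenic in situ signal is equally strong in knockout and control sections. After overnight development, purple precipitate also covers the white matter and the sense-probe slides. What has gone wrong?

This is most likely nonspecific background from overdevelopment, possibly compounded by too much probe or antibody. With purple on the sense slides and white matter, the run can't tell you whether the knockout worked. Assuming NBT/BCIP, develop in the dark, check every 30 to 60 minutes, and stop all slides together when the antisense control shows its expected pattern and the sense is still pale. Use fresh, filtered pH 9.5 buffer with 0.1% Tween 20, and move slides to 4°C if they must go overnight.

The next suspect is probe sticking. Titrate down to about 100 to 300 ng/ml, hybridize at around 65°C in 50% formamide, and wash twice for 30 minutes in 0.2x SSC at that temperature. Acetylate the sections and never let them dry. Antibody background responds to anti-DIG at 1:2000 to 1:5000, an hour of blocking in 10% heat-inactivated sheep serum, and longer washes. Endogenous phosphatase is less likely after hot hybridization, but 1 to 2 mM levamisole is cheap insurance.

To separate these in one run, take adjacent control sections through antisense, sense, no probe, and neither probe nor antibody, photographing them at two hours, six hours and overnight. Color without antibody means substrate or endogenous enzyme. Color that needs antibody but no probe means antibody background. If the no-probe slide is clean and the sense is purple, fix probe concentration and stringency. If everything looks right early, you simply developed too long.

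Before repeating, check that the probe lies within the deleted sequence, because a probe covering retained exons can label knockout tissue even in a clean run. For the existing slides, a rinse in 95% ethanol can reduce background, though it won't make them quantitative. If the transcript is too scarce to emerge before the background does, switch to RNAscope, BaseScope for a short deletion, or qPCR with a primer in the deleted exon.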